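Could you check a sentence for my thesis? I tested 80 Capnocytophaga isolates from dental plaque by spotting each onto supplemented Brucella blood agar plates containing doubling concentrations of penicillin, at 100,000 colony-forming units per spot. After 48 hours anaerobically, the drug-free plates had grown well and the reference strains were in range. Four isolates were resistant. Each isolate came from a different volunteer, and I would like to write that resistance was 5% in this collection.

Your sentence is sound and needs only a confidence interval. A low penicillin resistance rate in anaerobically grown Capnocytophaga deserves suspicion when it comes from gradient strips, which tend to give low minimum inhibitory concentrations and so pass resistant isolates as susceptible. You put the drug into the agar at doubling concentrations. That is agar dilution, the reference method against which strips are checked, and your controls behaved properly. There is no reason to retest the susceptible isolates or adjust the rate upward.

Go ahead with the ordinary calculation. Divide four by 80 and attach a binomial interval, which is appropriate because each volunteer contributed one isolate. The Wilson 95% interval runs from about 2% to 12%.

You could write, "By agar dilution, 4 of 80 isolates were resistant to penicillin (5%, 95% confidence interval 2% to 12%)." In the methods section, give the medium, inoculum, incubation conditions, reference strains and breakpoint, so that readers can compare your figure with their own.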